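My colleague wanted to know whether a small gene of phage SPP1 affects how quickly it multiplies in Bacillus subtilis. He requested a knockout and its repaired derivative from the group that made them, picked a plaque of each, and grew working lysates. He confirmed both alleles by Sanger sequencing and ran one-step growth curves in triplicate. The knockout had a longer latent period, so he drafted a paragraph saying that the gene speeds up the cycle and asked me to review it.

Sequence both working lysates from end to end before making that claim, I told him, and include the parent if possible. His Sanger reads vouch for one locus. Stocks from a capable group can pass that check while differing at a dozen or more protein-altering sites, and his own plaque picks may have fixed additional variants. All three replicates would inherit them.

I suggested mapping everything to the same reference, verifying the knockout's junctions, and listing point mutations, indels, large deletions, foreign DNA and unresolved stretches. Each variant needs a coding effect and a frequency, taken as supporting reads over total reads there. The repaired phage should retain essentially all the knockout's near-fixed variants outside the repair.

If nothing else separates them, he can ascribe the delay to the knockout, bearing adjacent genes in mind. Extra differences would leave his idea plausible but unproven, calling for a rebuilt, resequenced pair from one clone. For now, his paragraph should give the measured delay and acknowledge that mutations beyond the verified locus remain possible.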